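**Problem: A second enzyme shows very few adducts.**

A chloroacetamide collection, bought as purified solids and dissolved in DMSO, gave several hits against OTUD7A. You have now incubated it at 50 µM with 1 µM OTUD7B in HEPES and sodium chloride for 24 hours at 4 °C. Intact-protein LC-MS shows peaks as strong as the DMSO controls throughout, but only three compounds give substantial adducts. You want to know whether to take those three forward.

Yes, proceed with ordinary hit confirmation. A low hit rate is normal for fragments, and a strong peak at the unmodified mass simply indicates little labelling.

OTUD7B can lose its MS signal when crude reaction products are quenched with hydroxylamine to destroy leftover acylating ester, because the quencher follows them into the assay. Libraries prepared that way call for a tolerance test on each protein. Your compounds were dissolved from purified solids, so there was no ester to destroy and no hydroxylamine was added. Comparing quenched and unquenched blanks would tell you nothing about this plate.

Check that each mass shift equals the compound's mass minus about 36.5 Da, for loss of hydrogen chloride. Estimate percentage labelling as 100 × adduct intensity divided by the summed intensities of modified and unmodified protein. Drop compounds that add more than once, then repeat the others from fresh solutions at several concentrations. Strong labelling may reflect reactivity or lipophilicity, so assess selectivity separately, for example by competitive profiling in lysate.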